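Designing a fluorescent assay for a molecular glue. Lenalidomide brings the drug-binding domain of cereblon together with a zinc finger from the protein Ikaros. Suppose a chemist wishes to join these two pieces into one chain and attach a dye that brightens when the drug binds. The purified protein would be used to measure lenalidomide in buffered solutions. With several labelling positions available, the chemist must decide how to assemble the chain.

It is tempting to fuse the domains in any convenient order and attach two dyes, as is sometimes helpful with antibodies, but either choice can shrink the response. The response is fluorescence with ligand divided by fluorescence without it. Added quenching is useful only if binding releases it, while added light that ignores the ligand lowers the ratio.

Purified rapamycin sensors made from FRB and FKBP12 illustrate the cost. A second dye in their linker reduces the fold change, and a single N-terminal dye responds more with FRB first, probably because FRB offers more tryptophans to quench it. Even the best layout, with ATTO520, brightens only about 1.5-fold.

These preferences are not established for the cereblon pair, so they serve as a starting design. The chemist should use one N-terminal ATTO520, a short flexible spacer and an unlabelled linker, placing the more tryptophan-rich domain first. The opposite order should be made with the same dye. Both are then read together at equal concentration, with saturating lenalidomide and solvent alone, and the one with the greater fold change becomes the assay reagent.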